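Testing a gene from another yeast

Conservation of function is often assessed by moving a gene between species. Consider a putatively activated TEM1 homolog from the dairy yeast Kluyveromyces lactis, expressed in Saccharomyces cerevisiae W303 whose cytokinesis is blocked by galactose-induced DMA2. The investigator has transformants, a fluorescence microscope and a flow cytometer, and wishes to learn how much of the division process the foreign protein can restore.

Most investigators would first repair the host's frameshifted BUD4, to stabilize split septin rings, and then perform every assay in that host. This risks blaming the foreign protein for a limitation of the recipient. Even the host's own activated Tem1, which supports septin clearance and proliferation with either allele, restores cytometric division under excess Dma2 only when Bud4 remains truncated. Repairing only the filmed strains invites the opposite error of crediting them with division measured in other cells.

The host allele must therefore be one of the variables.

1. Construct the parent, DMA2 overexpressor, homolog-only strain and combination with each allele, giving eight strains with identical septin and myosin tags. Retain the actual truncation, since a BUD4 deletion permits septin clearance unaided.
2. Spot all eight on inducing and noninducing media. Intact BUD4 can impair certain strains without induction.
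3. Measure DNA content in all eight, supplying galactose 30 minutes ahead of G1 release and continuing into a second cycle. Reappearing 1C cells signify division, and accumulating 4C cells signify replication without separation.
4. Image the repaired quartet and at least the truncated overexpressor and combination at roughly two-minute intervals.
5. Record collars as split, cleared or persistent, because rescue frequently occurs without two visible rings. Score myosin constriction independently, expecting it four to five minutes after normal splitting. A new bud distinguishes cytokinesis failure from mitotic arrest.
6. Verify the unsuppressed block in each host, then tabulate clearance, constriction, division and growth for that host before comparing the two. Colonies do not demonstrate timely division, and constriction without 1C recovery suggests faulty septation or separation.

The allele effect is unexplained, and evidence for it is limited to W303 with weakened mitotic exit signaling. Whether it applies to a foreign homolog must be settled by this comparison.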